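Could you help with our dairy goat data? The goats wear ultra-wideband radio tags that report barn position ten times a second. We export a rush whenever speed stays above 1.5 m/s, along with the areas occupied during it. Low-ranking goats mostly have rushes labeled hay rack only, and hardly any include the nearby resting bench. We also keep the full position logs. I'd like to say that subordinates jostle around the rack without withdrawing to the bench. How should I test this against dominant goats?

Go back to the logs before drawing that conclusion. A goat can leap away from the rack, drop below 1.5 m/s and walk onto the bench. Your export would keep only the leap and call it rack-only.

1. Merge fragmented rushes, and retain these for counts and speeds.
2. Add 1 s of positions before and after each. Label the original and extended versions rack, bench, both or neither. Count a withdrawal only when rack precedes bench.
3. Treat that second as untested for goats. Adjust it to when speed returns to baseline, check against some video, and try half and double.
4. Compare with equally long non-rush windows matched for goat, feeding period and starting area, since longer tracks reach more places. Flag overlapping events.
5. Model each label set with a multinomial regression on rank × day, with intercepts and day slopes by goat, and report both sets of predicted probabilities.

Your reading is supported only if the extended paths also stay near the rack, so plot them too.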